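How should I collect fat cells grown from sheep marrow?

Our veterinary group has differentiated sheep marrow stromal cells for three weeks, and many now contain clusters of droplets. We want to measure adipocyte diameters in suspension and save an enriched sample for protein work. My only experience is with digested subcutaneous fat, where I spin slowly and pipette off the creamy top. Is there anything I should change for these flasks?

Save both the top and the pellet, and find your adipocytes by microscopy before throwing anything away. Skimming suits mature cells from tissue, but cultured adipocytes can go either way. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floaters. Mouse OP9 cells induced for six days tend to pellet at all stages, about 7–40 µm, including many above 35 µm. The reason for the difference is unknown, and none of this establishes what sheep cells will do.

Begin by putting aside some well-mixed, unspun suspension as a reference. Centrifuge the rest gently, then inspect the surface, the liquid beneath and the pellet with nuclear and lipid stains. Requiring a nucleus stops you from counting oil drops.

Next, count and size the pellet cells against the reference, allowing for volumes and watching the range above 30 µm. A shortfall means you should look higher in the tube. Free oil suggests that cells have burst.

Use size and droplet appearance together to decide which cells are mature, because small cells often stain too. Even fatty-looking cells may sink. Buoyancy in buffer needs about 40% lipid by volume, which you can estimate as Σ(droplet diameter³)/(cell diameter³).

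If a layer floats, lift it off and wash it for your protein sample. It can be very pure while leaving adipocytes behind, so report diameters from the unspun material.

If the adipocytes sink, or you want a particular size class, use gentle size separation such as deterministic lateral displacement through a micropillar array. Ordinary fluorescence sorting can lose half to nearly all large OP9 cells. Gaps of 42 µm with a one-fifteenth row shift cut at about 19 µm for OP9, but calibrate with your sheep cells. Feed the array a stirred, filtered suspension and gently reconcentrate the output, which is diluted about fortyfold. Recheck the fractions whenever you extend differentiation or use denser medium.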